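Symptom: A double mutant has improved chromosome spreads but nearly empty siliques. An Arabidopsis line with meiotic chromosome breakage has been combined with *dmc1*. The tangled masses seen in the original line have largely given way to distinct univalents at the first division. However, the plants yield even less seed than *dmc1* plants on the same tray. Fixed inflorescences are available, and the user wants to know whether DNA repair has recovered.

The usual approach is to count cells with clean univalents as repaired, but this misses breaks that become visible only after sister chromatids separate. Cohesion probably keeps the pieces together until then. Seed set below that of *dmc1* is a reason to look later.

1. Spread more buds from wild type, each single mutant and the double mutant. Use several plants of each.
2. Locate roughly 50 or more cells per genotype between anaphase II and early telophase II. Log metaphase II on its own, because sisters have not yet parted.
3. Note bridges and the number of fragments in every cell. Uneven sharing of whole chromosomes is expected without DMC1 and does not count as damage.
4. Work out fragmented cells divided by scored cells, by plant and stage. An increase between divisions that exceeds any in *dmc1* points to concealed damage.
5. Count seeds per silique, using *dmc1* as the target for full rescue.

Widespread late fragmentation means repair is still faulty, even if some breaks were mended. Recovery requires *dmc1*-like late cells and evidence that breaks were made.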